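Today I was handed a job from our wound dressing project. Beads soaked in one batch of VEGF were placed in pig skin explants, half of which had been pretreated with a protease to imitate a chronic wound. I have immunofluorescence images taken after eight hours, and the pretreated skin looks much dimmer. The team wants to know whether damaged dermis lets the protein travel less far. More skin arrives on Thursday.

I know the beads started alike, but I don't know that they stayed alike. Damaged skin might speed release or destabilise the protein. In that case VEGF could have spread widely and then faded as its supply ran down, and simply masking the beads would hide this.

My priorities are therefore bead measurements and earlier samples. On Thursday I'll run both groups in parallel and fix at one, two, four and eight hours, including blank beads. In every explant I'll measure a narrow band just inside the bead's perimeter. If that saturates, I'll add a shorter exposure, identical across groups.

For the dermis, I'll use 10 µm rings reaching about 200 µm. I'll subtract the corresponding blank background from bead and tissue values, then scale to the mean innermost ring of the one-hour controls.

Next I'll calculate each profile's area and choose a decay model from the residuals. An exponential is straight on semilog axes. A power law follows log I = a + b log d, where I is intensity and d is micrometres from the edge, so b describes decay and a estimates log intensity at 1 µm.

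Before comparing gradients, I'll run a treatment-by-time ANOVA on bead signal, with confidence intervals. I'll check that the intercepts agree too, although they come from tissue and cannot replace the bead readings.

Where beads match, I can call area and slope differences tissue effects. Where they diverge, I'll report depletion and rely on earlier, matched times. I won't divide by final bead signal, because each gradient carries its source's history. If a depleted endpoint is all I end up with, I'll say the effects are inseparable. I'll claim steady state only if a group's consecutive profiles agree.

The evidence behind this concern comes from Fgf8 in embryonic brain, so I need to find my own window. Even clear depletion might explain only part of the dimming.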